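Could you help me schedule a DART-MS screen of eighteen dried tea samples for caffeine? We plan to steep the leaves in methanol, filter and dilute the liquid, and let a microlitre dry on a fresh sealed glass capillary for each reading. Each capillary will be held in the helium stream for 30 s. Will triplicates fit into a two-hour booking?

With anything held uncovered in hot gas just ahead of an inlet, I first ask whether pieces can blow off, since lodged debris gives signal in later runs and cleaning would eat your booking. That requires loose or fragile material in the stream. A dried leaf in forceps qualifies, because it can scorch and crumble.

Your leaf solids, however, stay on the filter. The gas meets only a trace film on glass, which is a standard way to present a DART sample. Go ahead with bare capillaries and your usual blanks and standard. At about a minute per reading, including handling, the 54 readings leave ample time if you spot and dry them beforehand.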